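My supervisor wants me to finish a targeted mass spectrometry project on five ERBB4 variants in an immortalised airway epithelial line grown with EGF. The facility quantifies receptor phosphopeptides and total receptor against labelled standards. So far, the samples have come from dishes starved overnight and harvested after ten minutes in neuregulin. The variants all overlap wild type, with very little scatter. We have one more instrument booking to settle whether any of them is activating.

Phosphorylation in a lysate reflects the conditions the cells were in at harvest, and activating ERBB4 variants can equal wild type just after a ligand pulse. Their advantage may appear only after days of growth factor deprivation. More injections of similar samples would just measure the overlap more precisely. I will mark all five as undetermined and change the cultures before using that booking.

First I need young stocks with confirmed expression, because long maintenance in EGF can weaken the wild-type reference even with antibiotic present.

Next comes timing. Eight days without EGF is a starting point from MCF10A cells, with little evidence behind it and no guarantee for airway cells. I will follow wild type and the known activating variant S303F through a deprivation time course by western blot, and pick a day when they are clearly apart.

For the main run, I will sparsely plate the candidates, both reference lines and vector cells in full medium. A day later I will wash out EGF, leaving the other ingredients unchanged, and call that day 0. Each line gets one set of dishes with continuous 50 ng/mL neuregulin-1β and one without, all refed together.

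At the chosen endpoint, I will lyse with phosphatase inhibitors and submit equal protein amounts. For each site, I will divide phosphopeptide by total receptor, then by the corresponding wild-type ratio from that condition. I will also report receptor abundance, which may drift, and blot leftovers for phosphorylated EGFR, ERBB2, ERBB3, AKT and ERK.

Companion 96-well plates, seeded at 2,000 cells per well, will receive the same media. Endpoint viability divided by starting viability, normalised to wild type, gives me growth.

Consistently higher phosphorylation means activating, especially if growth agrees. Flat results count only if S303F stands out in the same run, and I will still retest those variants in Ba/F3 cells without IL3, since one cell type can miss them.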